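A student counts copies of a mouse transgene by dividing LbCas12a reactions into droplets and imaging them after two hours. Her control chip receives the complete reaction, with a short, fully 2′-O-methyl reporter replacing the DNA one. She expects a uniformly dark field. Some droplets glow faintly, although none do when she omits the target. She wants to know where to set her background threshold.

**Do the faint droplets represent background?**

They probably contain target. Activated LbCas12a still cuts fully 2′-O-methyl or phosphorothioate reporters, so using these droplets would set the threshold too high.

**Which reporter belongs on the control chip?**

She needs locked nucleic acid (LNA) throughout. Mixing LNA with DNA merely delays cleavage or moves the cut.

**How can she trust the replacement?**

Laboratories report differing outcomes, so she should verify that it stays equally dark with and without target while a DNA reporter lights up, then confirm by denaturing gel that it remains whole.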